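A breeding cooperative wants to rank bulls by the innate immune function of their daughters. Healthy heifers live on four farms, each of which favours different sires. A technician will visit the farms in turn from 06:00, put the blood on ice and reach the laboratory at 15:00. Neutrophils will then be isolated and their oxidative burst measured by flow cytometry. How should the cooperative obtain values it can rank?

Each reading reflects the heifer's own response plus whatever changed in the tube. Neutrophils enter apoptosis within hours despite chilling, in either citrate or EDTA. Roughly nine in ten remain viable through three hours, but expect about eight in ten at six, with a weaker burst, and a third or more apoptotic by twelve.

It follows that:

Measured sire difference = true difference + difference in storage effects + noise.

Route order ties storage to sire, so bulls used on the first farm are penalised. Adding daughters shrinks only the noise. The storage term must be reduced by making delays short and similar.

Start isolation within three hours of each batch's first bleed:

Bleeding window = 180 minutes − packing − travel − handover − margin.

Allowances of 10, 70, 10 and 20 minutes leave 70 minutes for bleeding. Courier each farm's batch separately, log every delay and balance delays across sires.

The limit rests on few animals. Check it with paired tubes isolated immediately and at the longest delay, counting viable neutrophils as those negative for both annexin V and propidium iodide.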